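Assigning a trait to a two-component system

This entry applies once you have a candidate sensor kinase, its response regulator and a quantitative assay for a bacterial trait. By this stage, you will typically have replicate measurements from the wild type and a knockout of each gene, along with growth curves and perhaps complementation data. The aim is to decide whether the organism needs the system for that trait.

A single mutant's phenotype reflects both the protein it lost and the partner it kept. An isolated kinase may phosphorylate other targets, and an isolated regulator may stay switched on by other donors. Matching, complementable defects can therefore occur even when the system is unnecessary. Evidence on frequency and mechanism is thin, so check each pair.

1. Delete both genes in frame, leaving no marker or functional domain. This removes the leftover partner and limits effects on neighbours.
2. Restore each mutant's missing genes at near-native levels, since overexpression can mislead. Give the wild type and all three mutants empty-vector controls to account for plasmid effects.
3. Assay everything together, so that the double can be compared directly with the wild type and each single.
4. Base the verdict on the double. A rescued defect shows a requirement. A confidence interval excluding meaningful impairment shows dispensability under these conditions, which nonsignificance alone cannot.
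5. If only the singles are impaired, put each gene separately into the double, because a returning defect implicates that protein. Measure partner and neighbouring transcripts to catch construction artefacts.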